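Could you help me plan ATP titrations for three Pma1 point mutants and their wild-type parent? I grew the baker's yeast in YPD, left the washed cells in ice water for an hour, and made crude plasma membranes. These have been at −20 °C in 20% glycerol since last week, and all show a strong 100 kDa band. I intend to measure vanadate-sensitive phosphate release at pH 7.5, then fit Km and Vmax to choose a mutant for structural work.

Make new membranes first, because these may have no measurable Pma1 activity. An hour without glucose removes about 80%, and frozen storage takes half or more of the remainder, despite glycerol. A strong band only shows that protein is present. Vanadate also inhibits oligomycin-sensitive ATPases, so you could fit convincing curves to the wrong enzymes.

1. Harvest all four strains straight from glucose medium and assay on the day of preparation.
2. At every ATP concentration, run replicates with no inhibitor, 400 µM vanadate and 40 µM oligomycin.
3. Calculate Pma1 activity as (total − rate with vanadate) − (total − rate with oligomycin).
4. Start with 10 µg protein for 60 minutes at 30 °C and check linearity. Use 0–100 nmol phosphate standards, including several below 10.
5. Fit only corrected rates that exceed replicate scatter, and choose your mutant from those fits.

The loss estimates rest on limited evidence from one lineage. Freeze part of the new wild-type preparation and reassay it to learn what storage costs you.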